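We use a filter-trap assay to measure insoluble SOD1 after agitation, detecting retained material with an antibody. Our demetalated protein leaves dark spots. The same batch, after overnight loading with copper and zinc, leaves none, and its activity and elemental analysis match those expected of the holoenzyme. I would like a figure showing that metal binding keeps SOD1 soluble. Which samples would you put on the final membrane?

Add two samples: SOD1 as purified from cells, with its metal content measured, and your loaded protein after stripping it again. Agitate everything under conditions that make the as-purified sample leave a spot. Alongside, compare each preparation's free cysteines using maleimide-PEG and SDS-PAGE. Copper loading can oxidize these irreversibly without lowering activity or metal content, so a blank spot might reflect altered protein. Your interpretation holds if loading preserves labeling and stripping brings the spot back. If either fails, build the figure around as-purified versus demetalated protein, stating occupancy.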